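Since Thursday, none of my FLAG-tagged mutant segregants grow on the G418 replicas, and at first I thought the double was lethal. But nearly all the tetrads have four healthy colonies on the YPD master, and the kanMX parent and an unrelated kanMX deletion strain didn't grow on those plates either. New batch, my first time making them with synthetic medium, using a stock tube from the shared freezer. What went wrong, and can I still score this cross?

The plates are at fault, and you can almost certainly still score the cross. Two known kanMX strains failed too, so the replicas tell you nothing about your mutant, and four healthy spores in most tetrads argue strongly against a lethal double.

My first suspect is something missing from the medium. Synthetic G418 plates are made without ammonium sulfate, which weakens the selection, and it's easy to omit the replacement nitrogen source or a supplement your strains need. Per litre, use 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 1 g monosodium glutamate, about 2 g complete supplement mix, 20 g glucose and 20 g agar. Check that you didn't pick up a dropout mix. Autoclave the agar separately, and add G418 to 200 mg per litre at about 55°C.

Next is the shared tube. It could be hygromycin or nourseothricin, which kanMX won't protect against, or a much stronger stock than you assumed, so check the label and your arithmetic. Old or overheated G418 would let everything grow, so that isn't the problem.

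To tell these apart, streak the kanMX parent and an unmarked strain on your synthetic recipe without drug, YPD with the suspect stock, and YPD with trusted G418. Failure on the first points to the medium, while death of the kanMX parent on only the second points to the stock. You'll know in two days.

Meanwhile, wrap the master and keep it at 4°C, where it will last a few weeks. Replica it onto YPD with 200 µg/ml trusted G418, with both controls, and look for 2:2 segregation. If the colonies are smeared or depleted, patch them onto fresh YPD in tetrad order first. You only need synthetic medium if you're selecting for a nutritional marker at the same time, and colony PCR across the tag will do as a fallback. Test one plate from each future batch with both controls before using it.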